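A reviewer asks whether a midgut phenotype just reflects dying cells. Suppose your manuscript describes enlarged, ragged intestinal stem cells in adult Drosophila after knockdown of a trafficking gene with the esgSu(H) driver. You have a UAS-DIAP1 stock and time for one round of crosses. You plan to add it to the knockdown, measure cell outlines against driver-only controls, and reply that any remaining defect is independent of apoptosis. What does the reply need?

It needs flies expressing DIAP1 without the knockdown. DIAP1 alone enlarges these stem cells, so it could remove your enlargement and substitute its own. This is known for one line with esgSu(H), in the posterior midgut of mated females at 29°C, so measure what your stock does.

Set up driver-only, knockdown, DIAP1-only and knockdown plus DIAP1 groups, using one DIAP1 line and one driver. Match their ages, and induce and image them together. A greater share of large cells with DIAP1 alone than with the driver alone means your line shifts the baseline.

Judge persistence against DIAP1 alone. Only enlargement beyond that group supports it, and similar enlargement is inconclusive.

Larger cells also have more convoluted outlines, with or without DIAP1. A workable way to assess raggedness is to compare similarly sized cells across genotypes. Show the all-cell comparison too, since selecting by size can discard part of a real phenotype.

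Put the DIAP1-only cross into this round, and tell the reviewer that a defect persists only where it exceeds that baseline.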